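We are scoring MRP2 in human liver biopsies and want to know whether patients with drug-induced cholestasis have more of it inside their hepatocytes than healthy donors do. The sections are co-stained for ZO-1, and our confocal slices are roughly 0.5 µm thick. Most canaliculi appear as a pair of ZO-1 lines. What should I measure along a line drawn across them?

**Best answer:** Center a 0.5 µm window on each ZO-1 peak, and ignore the space between those windows. That space may contain microvilli or bare lumen, which probably explains why scores using it separate groups poorly. Matching junction peaks, by contrast, mark membrane in focus.

Add up MRP2 in both windows. Divide by the combined signal from the adjoining outer 0.5 µm and a deeper 1 µm of cytoplasm on each side. Lower values indicate internalization. Support comes from rat liver, so first confirm the drop in biopsies with known retrieval.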